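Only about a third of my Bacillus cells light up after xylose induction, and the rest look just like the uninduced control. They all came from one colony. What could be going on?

This looks like all-or-none induction, most likely because the xylose is below saturation. Genetically identical cells differ in uptake and repressor levels, so some cross the threshold while others stay off. Coming from one colony doesn't prevent that.

Assuming this is B. subtilis with a XylR-controlled promoter, I'd consider these causes in order:

1. Too little xylose is getting in. It enters through AraE, which xylose itself induces poorly. Try 0.1%, 0.5%, 1% and 2%, sampling at one, two and four hours. A rising bright fraction points to dose or timing.
2. Glucose is repressing the promoter. If your medium contains it, pregrow and induce in LB without added sugar, or in a defined medium with succinate and glutamate.
3. The cells are in different physiological states. Older cultures contain sporulating and other slow-growing cells that respond poorly. Keep the culture exponential for several generations and induce at an OD600 of about 0.2 to 0.3, with vigorous shaking, since GFP needs oxygen to mature. Check under phase contrast whether the dark cells are chained, sporulating or lysing.
4. Some cells have lost the construct, or the colony was mixed. Move this to the top if you use a replicating plasmid, since many are unstable in Bacillus. Single-crossover insertions can also loop out. Restreak on selection, check several colonies by PCR, and maintain the antibiotic.

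The quickest way to separate these is to run the xylose series on fresh exponential cells without glucose, and plate the original culture without antibiotic the same day. Patch about 50 colonies onto selection and reinduce six to eight. If each gives the same mixture again, the cause is physiological. Antibiotic-sensitive colonies or entirely dark clones point to a genetic cause. Restreak twice when purifying, because a chain of cells can found one colony.

If the split persists, move to an IPTG-inducible promoter such as Phyperspank, integrated by double crossover at amyE, which usually gives a more uniform response.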